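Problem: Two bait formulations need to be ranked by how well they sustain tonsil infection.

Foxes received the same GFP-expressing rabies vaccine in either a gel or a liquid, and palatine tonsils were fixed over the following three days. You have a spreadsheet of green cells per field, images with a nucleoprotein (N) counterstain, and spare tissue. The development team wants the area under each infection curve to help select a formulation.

Rebuild the counts around N before integrating. The markers match on day 1, but on days 2 and 3 some intensely N-positive cells have no detectable GFP, probably because N inclusions outlast the soluble reporter. Green counts lose part of the late curve and can penalize a formulation whose infection peaks later.

1. If the existing fields were chosen by GFP, sample afresh. Cut systematic vibratome slices about 150 µm thick, keeping the surface epithelium intact.
2. Apply rabbit anti-N, an Alexa 568 secondary and Hoechst. If you clear the tissue, verify that GFP survives.
3. Search tiled overviews in the N channel. Rescoring only fields picked for being green leaves the bias in place.
4. Collect sequential stacks at 405, 488 and 561 nm, resolving individual inclusions.
5. Set the N threshold using unvaccinated and secondary-only controls. Accept every nucleated cell with cytoplasmic N above it, however dark its GFP channel. This step matters most.
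6. Now read GFP, and tabulate double-positive, N-only and GFP-only cells by animal and day.
7. Confirm inclusions in N-only cells, flagging debris and purely phagosomal signal. Inspect GFP-only cells for autofluorescence or incomplete antibody penetration.
8. Compute density as (double-positive + N-only) / surveyed volume, including regions with no foci.
9. For each formulation, plot N density, GFP density and the fraction of N-positive cells lacking GFP. Steady N with falling GFP points to reporter loss.
10. Integrate mean N density. For daily means D1, D2 and D3, the area is (D1/2 + D2 + D3/2) × 1 day.

Evidence for the mismatch is sparse and qualitative, so rely on step 9 for its size. Whether anti-GFP staining would recover the missing cells is untested. Your ranking describes antigen-positive cells and does not establish virus production or protection. Negative slices alone do not prove that a bait failed.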